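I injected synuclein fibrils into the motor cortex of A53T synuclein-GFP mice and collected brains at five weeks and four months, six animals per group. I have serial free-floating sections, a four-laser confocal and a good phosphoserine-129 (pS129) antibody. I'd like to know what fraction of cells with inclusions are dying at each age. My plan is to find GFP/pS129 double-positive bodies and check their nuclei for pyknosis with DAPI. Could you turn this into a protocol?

A double-positive count would probably understate death. In these mice, a few inclusions lack pS129, and they often sit beside pyknotic nuclei. Let GFP define your inclusions, and score pS129 afterwards.

1. Collect stacks of DAPI at 405 nm, native GFP at 488 nm, a cell marker at 561 nm and pS129 at 640 nm. Alternate NeuN, GFAP and Iba1 across adjacent sections.
2. Set size and intensity thresholds on unseeded transgenic tissue so that diffuse somatic signal and presynaptic puncta are rejected.
3. Hide pS129 while choosing fields and marking inclusions. This step matters most. Accept intense, compact or flame-shaped GFP, whether round or not. Nuclear fluorescence has often cleared in these cells.
4. Match each somatic inclusion to its nucleus in three dimensions. Score pyknosis, pS129 and cell type independently, and retain cells with no marker.
5. For each mouse, divide pyknotic inclusion-bearing cells by all GFP-defined inclusion-bearing cells. Split this by pS129 status and cell type too.
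6. Validate the calls, particularly the pS129-negative ones. Use anti-GFP in another channel to exclude autofluorescence, ubiquitin or X-34 to support aggregation, and TUNEL or cleaved caspase-3 to support death. X-34 overlaps DAPI and needs separate sections.

The overall rate is qa + (1 − q)b, where q is the pS129-negative share and a and b are the pyknosis rates in negatives and positives. Your original plan gives only b. The link with pyknosis is qualitative and unexplained, so measure all three terms.

Compare your two ages within cell types. Neurons may hold about half the inclusions at five weeks, whereas astrocytes may hold the great majority at four months. Neurons typically last about a week after forming an inclusion, while astrocytes can last months. A falling pooled rate could therefore reflect accumulating survivors despite heavy neuronal loss.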